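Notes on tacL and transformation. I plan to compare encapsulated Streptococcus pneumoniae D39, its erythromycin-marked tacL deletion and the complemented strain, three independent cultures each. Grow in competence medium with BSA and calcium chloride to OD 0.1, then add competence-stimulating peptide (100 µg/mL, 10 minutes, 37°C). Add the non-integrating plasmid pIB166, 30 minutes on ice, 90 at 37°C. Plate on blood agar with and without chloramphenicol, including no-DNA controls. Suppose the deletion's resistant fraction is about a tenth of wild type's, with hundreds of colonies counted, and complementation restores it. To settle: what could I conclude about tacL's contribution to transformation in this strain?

The readout is resistant colonies divided by total viable colonies, so poorer growth or survival of the deletion is largely accounted for. With hundreds of colonies counted, sampling error is roughly 5 to 10%, far short of a tenfold difference. Clean no-DNA plates would exclude spontaneous resistance, and the erythromycin marker does not protect against chloramphenicol.

Could the capsule be responsible? It does lower pneumococcal transformation, but D39 transforms well enough with added peptide to give these counts, and all three strains share the same capsule background. A common handicap lowers all three frequencies without creating a gap between them. An accidental capsule mutation in the deletion strain would not be reversed by supplying tacL. If losing tacL itself altered the capsule, that would be one route by which the gene affects transformation, and the conclusion would hold.

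Restoration by complementation also argues strongly against polarity or another secondary mutation. Because I supply excess peptide, the defect cannot simply be a failure to make it, and because the plasmid replicates independently, chromosomal integration is not required. The assay does not distinguish between effects on peptide response, DNA binding, uptake and plasmid establishment.

I could conclude that tacL, which encodes the lipoteichoic acid ligase, is needed for efficient peptide-induced plasmid transformation in encapsulated D39. Its loss lowers the frequency about tenfold without abolishing transformation.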